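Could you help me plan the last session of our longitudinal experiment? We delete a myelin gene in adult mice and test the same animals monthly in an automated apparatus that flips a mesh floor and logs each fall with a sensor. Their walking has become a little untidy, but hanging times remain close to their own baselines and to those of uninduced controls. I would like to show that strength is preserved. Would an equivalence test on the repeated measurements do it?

It would only establish similar mesh times. Your sensor cannot distinguish a climbing mouse from a much weaker one resting on hooked hind paws with its tail wound through the mesh. Add a camera and score movement, hooking and wrapping. Then give both groups three 60-second trials on a lone 3 mm rod above cushioning, which makes them swing their hindquarters up and travel. Record those actions and falls, crediting arrival at a post as success. The rod tests coordination as well, and its support comes from one line, so make sure your controls master it.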